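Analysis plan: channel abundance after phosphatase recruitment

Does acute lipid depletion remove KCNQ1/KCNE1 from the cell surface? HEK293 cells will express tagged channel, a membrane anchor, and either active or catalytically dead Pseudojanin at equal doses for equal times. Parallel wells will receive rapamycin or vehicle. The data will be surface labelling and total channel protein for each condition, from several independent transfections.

Vehicle wells will serve as the baseline. We considered whether they could be affected by unrecruited enzyme, because Pseudojanin plus anchor nearly eliminates this channel's current in HEK293 cells before rapamycin is given. In an electrical study, normalising to the untreated state would miss that loss. Our outcome is protein abundance, and neither surface nor total levels of tagged channel change detectably with the uninduced constructs.

For each transfection, we will subtract background, average replicate wells, and divide the rapamycin signal by the vehicle signal. Surface and total protein will be analysed separately, and we will also report their ratio. Independent transfections will be the units of replication. Since experience with the uninduced enzyme varies among labs, we will verify our baseline by viewing the active and dead vehicle wells together, as both are already in the design.

Conclusions will concern the amount and location of channel, without implying that it conducts. We will proceed with ordinary vehicle normalisation and compare the fold changes between active and dead enzyme.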